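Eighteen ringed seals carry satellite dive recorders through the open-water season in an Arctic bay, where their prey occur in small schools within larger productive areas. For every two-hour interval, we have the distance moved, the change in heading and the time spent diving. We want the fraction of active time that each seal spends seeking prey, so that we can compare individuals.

Such prey can generate three kinds of movement: short, tortuous steps within schools, moderate, winding steps between schools, and long, straight steps between areas. Let seal i spend fractions fᵢ, bᵢ and tᵢ on these. Its total search is Sᵢ = fᵢ + bᵢ.

A pooled two-state hidden Markov model must split the middle kind. If it sends a share qᵢ to transit, it reports approximately Sᵢ − qᵢbᵢ. Two seals with equal S therefore appear different whenever their values of qb differ, and no constant multiplier restores both.

We must therefore estimate bᵢ, by giving broad search its own state while pooling to keep the labels comparable. Fix non-diving and unreliable intervals as known states, then fit two and three movement states with gamma steps and zero-mean wrapped Cauchy turns, from about 25 starts.

This argument predicts that mapped transit will become purely fast and directed, and that transitions to and from focused search will run through broad search. Check both, since BIC alone tends to favour additions. If no coherent third pattern appears, keep two states. Otherwise report fᵢ, bᵢ and their sum, and repeat the comparison among seals. The estimate of bᵢ may include slow travel, so feeding needs confirmation by video or accelerometry.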